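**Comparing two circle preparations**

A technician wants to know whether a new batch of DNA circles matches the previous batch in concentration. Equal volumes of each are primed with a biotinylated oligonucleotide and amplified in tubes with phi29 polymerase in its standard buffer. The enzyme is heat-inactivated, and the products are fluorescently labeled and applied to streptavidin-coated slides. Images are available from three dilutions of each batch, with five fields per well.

The shape of a rolling circle product depends on the conditions in which it grows. A strand synthesized while tethered to streptavidin glass tends, in ordinary buffer, to spread into a faint object with several peaks, making counts unreliable. That arrangement calls for 15% PEG 4000 in the amplification mix.

Here, synthesis took place in tubes and ended before the products met the slide. The strands had already coiled in solution, so the standard buffer was appropriate and the images can be counted as usual. PEG has no known benefit for amplification in solution, although the evidence on that point is preliminary.

Apply one intensity threshold and one size filter to all images, and average the spots per field for each well. Confirm that counts fall in proportion to dilution, excluding any wells so crowded that spots merge. Multiply each remaining mean by its dilution factor, then divide the value for the new batch by that for the old. A ratio of one, within the scatter of the measurements, indicates matching concentrations.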